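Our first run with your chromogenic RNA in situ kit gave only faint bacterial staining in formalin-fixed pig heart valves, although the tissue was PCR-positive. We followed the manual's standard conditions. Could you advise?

The likeliest cause is poor probe access. Standard pretreatment is designed for animal cells, whereas the usual pig valve pathogens, streptococci and Erysipelothrix, have thick Gram-positive walls and sit in dense fibrin.

On adjacent sections, run a Gram stain, your target probe, a universal bacterial 16S probe, a pig housekeeping probe and a negative control, alongside a known positive slide.

- If bacteria are plentiful and the pig control is strong, but both bacterial probes are faint, improve permeabilisation. After retrieval and before protease, try 10 mg/mL lysozyme in Tris-EDTA, pH 8, at 37°C for 15, 30 and 60 minutes. Add mutanolysin for stubborn streptococci, or lysostaphin for staphylococci.
- If the pig control is also weak, suspect overfixation or degraded RNA. Extend retrieval and protease separately by about 50%, or try a block fixed for around 24 hours.
- If bacteria are scarce, section deeper into the vegetation, since PCR can detect very few organisms.
- If only your target probe is weak, check its match to your organism. An mRNA target may simply be poorly expressed.
- If the positive slide is faint, use fresh chromogen and check incubation temperatures.

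Look first at the vegetation's edge, where bacteria tend to be most active. If staining stays faint, PCR may be detecting DNA from dead bacteria, and immunohistochemistry is the best fallback.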